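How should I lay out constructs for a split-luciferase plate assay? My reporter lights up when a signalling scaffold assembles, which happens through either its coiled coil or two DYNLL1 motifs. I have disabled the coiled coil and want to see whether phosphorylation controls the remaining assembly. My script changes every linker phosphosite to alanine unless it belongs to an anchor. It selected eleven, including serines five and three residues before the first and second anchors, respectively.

Widen the script's exclusion zone. DYNLL1 binds about eight residues, mostly extending upstream of the anchor, so either serine replacement could weaken its hold. Together they might extinguish your signal even if phosphorylation plays no part, because the coiled coil can no longer compensate.

Exclude each anchor plus at least five positions before it and a few after, keeping borderline sites unchanged. Do not substitute a conservative residue or alter the kinase-recognition neighbour there on the assumption that it is harmless.

Put six constructs on the plate, all with the disabled coiled coil. These are the parent, the outside-sites mutant, each single serine mutant, the double serine mutant and a control with both anchors disabled. Measure DYNLL1 binding as well as luminescence, before and after kinase stimulation.

Normal light from the outside-sites mutant clears only the positions it changes. If light and binding drop together, even with some binding left, phosphorylation remains unproven. This advice draws on one protein pair, so check yours using unphosphorylated wild-type and mutant fragments. Weaker mutant binding then reveals an effect of the substitution itself.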